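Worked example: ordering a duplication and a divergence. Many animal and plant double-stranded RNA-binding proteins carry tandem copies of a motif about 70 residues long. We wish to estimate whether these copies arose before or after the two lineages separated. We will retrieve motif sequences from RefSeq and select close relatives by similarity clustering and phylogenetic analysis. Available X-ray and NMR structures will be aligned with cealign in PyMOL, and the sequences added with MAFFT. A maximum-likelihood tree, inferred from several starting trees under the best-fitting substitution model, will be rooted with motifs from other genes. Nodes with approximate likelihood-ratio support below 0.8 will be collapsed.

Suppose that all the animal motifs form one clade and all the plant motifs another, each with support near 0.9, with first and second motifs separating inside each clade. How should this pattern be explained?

Let's draw the two histories. If the duplication came first, animal and plant first motifs should group together, as should their second motifs. If the lineages separated first, each should contain its own pair of sister motif groups. Our tree has the second shape, so we ask whether any processing step could have produced it artificially.

Similarity clustering could discard divergent copies, but it would have to remove the true cross-kingdom partners systematically, which is unlikely if we keep both motifs from each protein. Cealign and MAFFT could misplace loops, but the compact, conserved fold anchors most columns. The distant outgroup could misplace the root, yet moving a root cannot turn an animal-versus-plant split into a first-versus-second split. Collapsing weak nodes only removes resolution. The real limitation is that 70 residues carry modest information, so shared compositional bias could have some pull. It would have to outweigh the true signal across both motif groups, and nothing given suggests that. We should still treat support near 0.9 as moderate evidence.

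We also need to consider gene conversion, which could make ancient tandem copies resemble each other within each lineage. To give this tree, it would have to overwrite most of the motif early on and then stop, allowing first and second motifs to remain distinct in the descendants. Continuing conversion would instead pair motifs within individual genes or species, which we do not see. An early overwrite cannot be strictly excluded, but it adds events for which we have no evidence.

The best explanation is therefore that the tandem copies arose by independent duplications after animals and plants separated, each preceding the diversification of the sampled proteins in its lineage. The motif itself is ancient and shared, while the tandem arrangement evolved in parallel. First motifs in animals and plants share a position in the protein, but are no more closely related to each other than to the other lineage's second motifs.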